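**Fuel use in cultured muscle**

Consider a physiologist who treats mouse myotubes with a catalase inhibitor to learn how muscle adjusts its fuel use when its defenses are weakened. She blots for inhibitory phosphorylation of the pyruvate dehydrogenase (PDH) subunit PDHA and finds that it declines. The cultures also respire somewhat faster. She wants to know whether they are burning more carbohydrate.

Phosphorylation is a dependable guide to PDH activity only while redox state holds steady. Blocking catalase lets peroxide accumulate, and peroxide can inhibit even dephosphorylated PDH by reversibly oxidizing three cysteines in its DLAT subunit. It can also increase respiration fueled by glutamine. These myotubes may therefore be oxidizing less pyruvate, despite both observations.

To find out, isolate mitochondria from treated and control cultures of equal density. Include phosphatase inhibitors, and omit reductants such as DTT that could reactivate the enzyme. Measure the PDH reaction rate, divide by protein content, and compare the groups.

Next, examine intact cells. Supply carbon-13 glucose for five to ten minutes and divide labeled citrate by labeled pyruvate. A lower ratio supports reduced flux through PDH. Repeat the respirometry under glutaminase inhibition, where an increase driven by glutamine should disappear or reverse.

The mechanism rests mainly on human cell lines, laboratories have not all agreed, and tissue evidence is only correlative. For mouse muscle, treat inhibition as a prediction that your own assay must test.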